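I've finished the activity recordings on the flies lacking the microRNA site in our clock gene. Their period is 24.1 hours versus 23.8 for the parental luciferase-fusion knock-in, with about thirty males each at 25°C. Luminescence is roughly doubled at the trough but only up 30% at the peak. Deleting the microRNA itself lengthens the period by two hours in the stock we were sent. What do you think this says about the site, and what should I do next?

The site probably mediates real repression, most visibly at the trough, but losing it alone doesn't reproduce the microRNA deletion, at least in the fusion line. I wouldn't claim the 0.3 hours yet, since genetic background can do that much. Check absolute luminescence too, because a constant increase looks proportionally larger at the trough.

There are three main explanations for the gap, likeliest first:

- The microRNA acts through other targets or additional sites in your gene.
- The donated stock's background lengthens its period. Test the deletion over a deficiency, or rescue it with a microRNA transgene.
- Luciferase weakens the clock protein, so extra fusion has little effect. A normal period in the parent doesn't exclude this, since a weakened protein may still run the clock. Before calling the site dispensable, make the same edit in untagged flies and compare their period with their own parent's.

I'd backcross the lines into one background for five or six generations, then compare parent, site mutant, microRNA deletion and double mutant, all carrying the fusion. Record luminescence and activity, using about thirty males each for ten days in constant darkness, in three independent runs. Include the untagged lines in the activity runs.

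If the deletion still lengthens period in the site mutant without raising luminescence further, other targets are responsible, and I'd test predicted ones by halving their dose in the deletion. If luminescence rises further, look for additional sites or indirect regulation. If the two hours disappear on backcrossing, before you introduce the fusion, it was background. If they disappear only with the fusion, suspect the tag.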